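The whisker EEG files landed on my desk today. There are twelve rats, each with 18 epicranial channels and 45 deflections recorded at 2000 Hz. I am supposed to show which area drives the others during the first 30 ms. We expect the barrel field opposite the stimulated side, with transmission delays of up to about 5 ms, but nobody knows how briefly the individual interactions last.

I need couplings that change over time, which suggests the General Linear Kalman Filter. My biggest decision is when to combine trials. Feeding them in jointly at this rate, with the usual 0.02 adaptation constants, risks burying the driver under spurious links, and small residuals would falsely reassure me. Downsampling could fix that but might erase brief interactions. Tiny constants would surrender the speed that makes joint fitting attractive.

So I will fit deflections one at a time, using ten lags and 0.02 for both constants. From each set of lag coefficients A_r, I will form A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000) and take |A_kj|² / Σ_m |A_km|² as the drive from j to k. Only then will I average over deflections and our band. I should warn everyone that the peaks will trail the physiology somewhat.

These defaults are not widely validated. I will bootstrap across rats the barrel channel's lead in summed outflow over the runner-up at its peak, require a 95% interval above zero, and rerun with slightly different orders and constants.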